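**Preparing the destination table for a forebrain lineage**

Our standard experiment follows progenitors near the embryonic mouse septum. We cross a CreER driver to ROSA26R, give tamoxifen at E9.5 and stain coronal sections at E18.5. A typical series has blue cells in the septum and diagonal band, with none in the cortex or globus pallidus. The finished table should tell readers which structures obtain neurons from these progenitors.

1. Enter unstained structures as "not detected," with driver, timing and reporter. Descendants stain only if recombination occurred and lacZ remains expressed.

2. Verify recombination before anything else. Confirm that Cre acts before the relevant neurons are born, excise any neomycin cassette from the driver, and try adjacent pulse days. ROSA26R covers most adult forebrain neurons with appropriate drivers, but one day's delay can sharply reduce labeling.

3. When an absence matters, set up a parallel Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross. ROSA26R apparently skips some neurons of Fgf8-CreER and Fgf17-CreER lineages, even prenatally, for reasons unknown. The evidence is qualitative and labs report differing results, so check each lineage yourself.

4. Compare equivalent E18.5 sections after identical dosing. Tau-only label indicates a likely ROSA26R false negative. Read progenitors from ROSA26R, because Tau omits them.

5. Co-stain Tau brains at about six weeks, when subtypes are mature. Divide double-positive counts by reporter-positive counts for composition, or by marker-positive counts for the labeled share of a subtype.

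6. Check unexpected staining with untreated controls and Cre in situ hybridization to expose leakiness or unanticipated expression.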